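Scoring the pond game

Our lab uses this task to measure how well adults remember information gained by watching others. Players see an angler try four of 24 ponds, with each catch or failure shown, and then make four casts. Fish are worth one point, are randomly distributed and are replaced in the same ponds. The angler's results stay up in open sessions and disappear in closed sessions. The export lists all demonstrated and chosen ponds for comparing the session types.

A wasted cast can arise when a player forgets the angler's results or deliberately follows the angler everywhere. Closed sessions can encourage a minority to follow, even after practice, and session averages blend the two causes.

1. Give both session types the same mix of zero to four catches, because unsuccessful anglers reveal followers best.

2. Count ignored catches and repeated failures separately, because following produces only the second kind of error.

3. Above all, classify every player. A follower repeats all four ponds on at least half the rounds containing a failure. Such players have kept the locations, so their errors cannot be scored as lost ponds. Also mark those who shun all four on at least half the rounds containing a catch.

4. Vary the cutoff and count followers in each session type, since no dependable general rate exists.

5. State the score gap with and without followers, to show whether it rests on them. Keep this descriptive, as session type influences who follows.

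6. Ask separately where the angler cast, what was caught and what the player intended, because casts alone cannot explain following.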